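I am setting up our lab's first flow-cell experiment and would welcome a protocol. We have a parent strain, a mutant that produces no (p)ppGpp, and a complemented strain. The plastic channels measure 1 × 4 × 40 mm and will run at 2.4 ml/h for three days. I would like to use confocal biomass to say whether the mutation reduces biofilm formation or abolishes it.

That distinction depends on how you handle the little the mutant leaves. Under these conditions, followed by a flush, such mutants leave only residual aggregates, often with filamentous or dead cells. If these are loose cells, counting them makes a severe defect look partial. If they are fragile biofilm, washing them out exaggerates it. Nobody has settled which applies, so step 3 matters most.

1. Verify that the mutant grows in liquid culture in your medium and that the complemented strain regains biofilm.

2. Stain with SYTO 9 and propidium iodide at 1:5 to show dead cells and filaments. A dead stain does not mean detachment. Peptide-treated Pseudomonas aeruginosa can stain that way while still bound.

3. On day three, mark fields in mutant and parent channels. Take a brief time-lapse and a z-stack of each at 2.4 ml/h. Flush all channels identically, at a rate well above this that leaves the parent's structures standing, and image the same fields again.

4. Calculate mutant biomass divided by parent biomass for each stage. If the ratio hardly changes, later runs need no flush. If it falls, give both numbers.

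5. Call drifting cells unattached. Call stationary clumps that disappear easily dislodged, because they may have been either resting on the plastic or weakly held.

6. If drifting cells inflate your counts, first try increasing the flow in every channel after the three days, before imaging. This is practical, though it has not been shown to improve accuracy. Record ml/h and duration, because pump rpm does not transfer between setups.

In your write-up, use the term residual aggregates, and do not declare biofilm abolished merely because the flush cleared it. Call the defect partial only if mutant material stays in place on the surface through the flush.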